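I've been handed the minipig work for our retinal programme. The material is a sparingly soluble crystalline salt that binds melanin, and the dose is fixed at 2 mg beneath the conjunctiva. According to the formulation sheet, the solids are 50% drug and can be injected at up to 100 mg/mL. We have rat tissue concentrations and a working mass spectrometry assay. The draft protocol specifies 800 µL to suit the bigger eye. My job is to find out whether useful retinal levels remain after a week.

The 800 µL needs my attention first. More scleral coverage sounds helpful, but it also puts the crystals beside more conjunctival blood vessels and lymphatics, and a big bleb may reflux. With slowly dissolving particles, a concentrated deposit can give several times more retinal drug. I could end up rejecting a useful compound because I diluted it.

How low can I go? I divide dose by the product of loading and maximum solids concentration: 2 mg/(0.5 × 100 mg/mL) gives 40 µL. I'll assay what comes out of the needle to see whether settling or dead space makes that unreliable. I'll place it posteriorly and log any leakage.

Support for the small volume is narrow, and I can't assume it transfers to this salt in minipigs. I'll therefore compare 40 and 800 µL, with equal masses of drug and every excipient, making up the difference with saline.

My provisional expectation is a gain somewhere between threefold and twentyfold, so I'll plan for three. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals, with R the fold difference and s the standard deviation of natural-log concentrations. Assuming s = 0.9 gives twelve, which I'll revise from pilot data.

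Larger eyes will probably have lower levels than our rats did, so the quantification limit must suit the 800 µL group. I'll measure active metabolites too. I need pigmented animals and clean separation of retina from choroid and pigment epithelium, where levels could be ten times higher.

Finally, I'll add early and late collections and assay the injection sites. An immediate shortfall would point to reflux or underdosing, and a faster fall would point to clearance. Until then, the explanation remains a hypothesis, and even a clear win for 40 µL won't show that it is the optimum.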